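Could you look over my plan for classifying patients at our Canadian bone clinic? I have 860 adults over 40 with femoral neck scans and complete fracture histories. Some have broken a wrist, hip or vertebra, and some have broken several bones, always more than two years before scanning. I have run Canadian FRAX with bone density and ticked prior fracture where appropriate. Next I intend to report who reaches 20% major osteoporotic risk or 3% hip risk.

Adjust before you classify, because that tick ignores fracture site and number and understates some patients' risk. Count clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. With two or more, multiply major osteoporotic probability by 1.3 and hip probability by 1.7. With just one clinical vertebral fracture, apply only the 1.3 to major risk. Any other single fracture, even a hip, needs nothing. Then apply your cutoffs. Report the original figures too, since these factors lack external validation and the 1.7 is imprecise.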